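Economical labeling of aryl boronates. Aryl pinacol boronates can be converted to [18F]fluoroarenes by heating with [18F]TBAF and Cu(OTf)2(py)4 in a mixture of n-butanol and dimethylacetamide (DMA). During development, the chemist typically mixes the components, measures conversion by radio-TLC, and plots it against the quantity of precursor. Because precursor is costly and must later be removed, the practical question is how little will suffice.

Such a plot describes only the mixing sequence used to obtain it. Giving copper and fluoride time together before the boronate arrives can raise conversion about twofold when precursor is limited. A curve obtained without that interval can therefore point to a needlessly large charge.

Take up fluoride, dried with 0.75 µmol tetrabutylammonium bicarbonate, in 200 µL n-butanol. Add about 4.9 mg of copper complex in 100 µL DMA and **stir for 5 minutes at room temperature with no boronate present**. Only then add 7 µmol of boronate in 300 µL DMA. Stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water. Use HPLC standards to verify identity and separation from the protodeboronated arene.

The generality of the effect is uncertain, so each new substrate warrants replicate reactions with and without the preliminary stir. Loading is then optimized with the stir included, decreasing copper and boronate in equal proportion. Hindered substrates, such as ortho-substituted ones, may label poorly regardless, and other fluoride sources require separate testing.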